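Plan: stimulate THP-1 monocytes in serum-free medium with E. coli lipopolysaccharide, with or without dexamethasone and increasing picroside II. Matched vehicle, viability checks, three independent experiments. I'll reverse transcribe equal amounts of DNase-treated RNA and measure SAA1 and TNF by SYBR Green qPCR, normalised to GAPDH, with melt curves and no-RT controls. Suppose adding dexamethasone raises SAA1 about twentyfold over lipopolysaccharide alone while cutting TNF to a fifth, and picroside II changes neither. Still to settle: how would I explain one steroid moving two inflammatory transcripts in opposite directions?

My first thought is whether the reference gene could produce this, since stimulation and steroids can both alter GAPDH. But both targets share that denominator, so a change in it would move them in the same direction. SAA1 has shifted about a hundredfold relative to TNF, and GAPDH cancels from that comparison. To explain the SAA1 rise alone, GAPDH would have to fall twentyfold, over four cycles, which would be obvious with equal RNA input. A drift of roughly twofold or less is more plausible and would leave both directions intact.

I also wonder whether SAA1 is near the detection limit with lipopolysaccharide alone. That could make the exact fold change imprecise, but with clean melt curves and no-RT controls it would not create a strong, reproducible induction.

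The biology gives me no reason to expect these genes to move together. The glucocorticoid receptor acts according to each gene's regulatory context. It restrains TNF by interfering with NF-κB and AP-1 activity and by inducing proteins such as DUSP1 and tristetraprolin, which dampen p38 signalling and destabilise TNF mRNA. SAA1 is an acute-phase gene, and glucocorticoids enhance its expression in cooperation with inflammatory factors such as C/EBP and NF-κB, including in monocytic cells.

I would therefore explain the result as real, gene-specific glucocorticoid regulation: dexamethasone suppresses the cytokine response while cooperating with lipopolysaccharide signalling to induce SAA1. The fall in TNF shows that the steroid is working as expected, and picroside II simply has no detectable effect on either transcript at these doses and this time point. If I wanted to confirm receptor dependence, mifepristone should blunt both changes, while the dexamethasone-only wells would show how much of the SAA1 rise requires the inflammatory signal.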